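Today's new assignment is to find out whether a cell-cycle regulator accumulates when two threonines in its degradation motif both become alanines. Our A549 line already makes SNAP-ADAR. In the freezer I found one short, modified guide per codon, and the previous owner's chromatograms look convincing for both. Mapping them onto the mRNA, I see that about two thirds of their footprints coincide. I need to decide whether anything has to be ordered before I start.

I can skip ordering a two-site guide, and I won't space out the transfections. Both ideas presume that the first guide parks on the mRNA, whereas it probably edits and moves on. I'll put the two into one mix at their proven doses. Since the evidence is slim, parallel wells will get each guide with an enzyme-recruiting guide that binds elsewhere, keeping the total amount equal. If editing at each site is comparable, I'll carry on. I'll revisit timing or design only if the overlapping combination alone falls short.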